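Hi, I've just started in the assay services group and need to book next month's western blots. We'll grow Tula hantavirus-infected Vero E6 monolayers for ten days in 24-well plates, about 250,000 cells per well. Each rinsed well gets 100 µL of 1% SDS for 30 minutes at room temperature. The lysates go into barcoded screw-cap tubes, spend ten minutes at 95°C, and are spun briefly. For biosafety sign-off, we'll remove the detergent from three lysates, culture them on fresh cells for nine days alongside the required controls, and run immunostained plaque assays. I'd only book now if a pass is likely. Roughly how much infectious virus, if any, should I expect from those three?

Ten days of growth could leave plenty of virus in each well, much of it cell-associated, so I can't count on the rinse to remove it. Still, Tula is enveloped, and it needs an intact membrane and folded glycoproteins to enter a cell. Both SDS and heat attack those.

What I'm most taking on trust is that the detergent really is in excess. Could a dense monolayer soak it up and shelter virus in a viscous clump? A hundred microlitres of 1% SDS contains 1 mg. A quarter of a million cells contain perhaps 50 to 100 µg of protein, which binds about 1.4 times its weight in SDS. Even allowing for lipid and further cell growth, I have a severalfold excess. Released DNA could slow mixing, though, so with detergent alone I might hesitate to promise that every particle was reached.

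But any sheltered particle then faces ten minutes at 95°C. Such a small volume heats within a minute or two, DNA provides no meaningful insulation, and hantaviruses lose infectivity at far lower temperatures. A droplet under the cap might run cooler, but it is already SDS lysate in a sealed tube full of hot vapour. I can't make a convincing case for survival through both steps.

Could the test fail without live virus? Leftover SDS could kill the indicator cells, but it is being removed and the controls should expose toxicity. Carried-over nucleocapsid protein might stain, but it won't produce spreading foci after nine days of culture and transfer to a plaque assay. Surviving RNA can't restart infection either, because a negative-strand genome needs functional nucleoprotein and polymerase.

I expect no detectable infectious virus in any of the three lysates, meaning zero plaques. I'm very confident of a pass with the procedure as written, so book next month's western blots now.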